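A haematology technician might reasonably assume that gentle rotation keeps blood fit for counting. In citrate tubes, however, it encourages platelets to stick together. The analyser misses the clumped cells, and after a few hours a healthy count can appear mildly deficient.

Physiologists place similar trust in ice. Yet chilled mouse blood can lose most of its plasma arginine within a couple of hours, probably because an enzyme continues converting it to ornithine. Neither kind of careful handling stops the sample from changing.

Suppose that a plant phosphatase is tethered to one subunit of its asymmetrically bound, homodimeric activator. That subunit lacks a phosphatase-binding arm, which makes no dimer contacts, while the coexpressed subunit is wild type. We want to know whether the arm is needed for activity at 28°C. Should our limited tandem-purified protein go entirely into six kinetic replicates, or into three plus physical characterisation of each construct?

Between purification and reading lies an interval in which nothing fixes the components in place. Such intervals deplete the initial form and enrich whatever it turns into. Intact complex corresponds to single platelets or arginine, and homodimers of released wild-type subunit to clumps or ornithine. There is an awkward difference: these products may supply the very activity being measured. The rate would then err toward wild type, and extra replicates would only make the wrong verdict on the arm more precise.

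Choose the second option. Deleting a partner-binding element can undo a tethered complex even when the dimer interface is spared. The evidence comes from a GTPase, with masking inferred, so the phosphatase needs its own test. Keep early, stoichiometric fractions from the second affinity step, gel-filter cold and assay promptly. Because speed alone cannot guarantee integrity, also run size exclusion with multiangle light scattering on each construct at 28°C in assay buffer. Normal activity from one species of the correct mass shows that the arm is dispensable. If free homodimer appears, attribute the rate to a mixture.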